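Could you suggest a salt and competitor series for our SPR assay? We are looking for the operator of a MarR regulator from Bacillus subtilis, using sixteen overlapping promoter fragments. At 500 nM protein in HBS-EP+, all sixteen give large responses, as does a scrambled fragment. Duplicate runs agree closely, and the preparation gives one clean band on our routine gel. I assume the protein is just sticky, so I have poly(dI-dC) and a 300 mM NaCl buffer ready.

Repeat the screen with pre-reduced protein and fresh 1 mM DTT before you use either the salt or the competitor. An oxidized MarR protein can respond strongly on any fragment, probably because disulfides tie its dimers into heavy assemblies. Harsher binding conditions leave those bonds intact and may erase a weak operator signal. A routine reducing gel would hide the linkage.

Start with the sequence. A lone cysteine per subunit is enough, however far it lies from its counterpart in the dimer. If there is none, go straight to investigating electrostatics, aggregation and surface binding.

Otherwise, treat an aliquot with DTT. Make 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and 1 mM DTT that day, and use it in both the instrument and the sample tubes. Keep the same fragments, timings and 500 nM concentration so that any change can be attributed to reduction. Binding that narrows to a few fragments points to oxidation.

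Alongside this, examine untreated, reduced and peroxide-treated aliquots by mass photometry for heavier species that reductant eliminates. This check matters because the explanation rests on little evidence so far. If reduction has no effect, turn to the other causes above. Agreement between duplicates does not establish that the protein lacks sequence preference.

Once binding is selective, screen at 10, 100 and 1,000 nM in DTT, retaining the scrambled control. Express each late, reference-subtracted response as a percentage of Rmax, where Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Much more than 100% suggests multimers or more than one site. Then truncate and align the positive fragments to define the operator.

Purify future batches with 1 mM TCEP, and still include DTT from their first run.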